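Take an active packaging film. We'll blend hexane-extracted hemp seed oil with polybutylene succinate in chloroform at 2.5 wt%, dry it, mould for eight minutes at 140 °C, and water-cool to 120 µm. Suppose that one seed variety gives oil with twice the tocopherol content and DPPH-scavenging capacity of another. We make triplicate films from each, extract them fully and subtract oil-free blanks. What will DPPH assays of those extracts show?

Follow a tocopherol molecule through your process. It starts in a highly unsaturated oil, spends a while dissolved in chloroform, and is left dispersed in the polyester as the solvent evaporates. It is far too involatile to leave with the solvent. It could be consumed by peroxyl radicals during drying, but at room temperature that is slow unless the oil is already rancid or the cast sits for days in bright light.

Its hardest stretch is the eight minutes at 140 °C. Could both oils lose so much that the difference disappears? That would require most of the tocopherol to be oxidised, whereas heavy losses in oils at this temperature generally take much longer and need a continuing supply of air. Between the platens, your molecule meets little more than the oxygen already dissolved or trapped in the melt. Water cooling then ends the heating quickly, and carries away essentially none of such a lipophilic compound. I would expect modest losses, with most of it reaching the extract still able to reduce DPPH. Similar fractional losses would preserve the ratio, while similar absolute losses would widen it slightly.

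The other question is whether there is enough to see. At roughly 0.5 to 1 mg of tocopherol per gram of oil, a gram of film holds about 12 to 25 µg, enough to reduce roughly 60 to 120 nmol of DPPH. A millilitre of 100 µM reagent contains 100 nmol, so that is readily measurable if you keep the extract concentrated. Your blanks account for any polymer contribution.

You should therefore see blank-corrected scavenging about twice as high in films from the richer variety, with both somewhat below the activity of the oil you put in. Compare Trolox equivalents per gram of film within the linear range, since percentage inhibition near saturation would compress the difference.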